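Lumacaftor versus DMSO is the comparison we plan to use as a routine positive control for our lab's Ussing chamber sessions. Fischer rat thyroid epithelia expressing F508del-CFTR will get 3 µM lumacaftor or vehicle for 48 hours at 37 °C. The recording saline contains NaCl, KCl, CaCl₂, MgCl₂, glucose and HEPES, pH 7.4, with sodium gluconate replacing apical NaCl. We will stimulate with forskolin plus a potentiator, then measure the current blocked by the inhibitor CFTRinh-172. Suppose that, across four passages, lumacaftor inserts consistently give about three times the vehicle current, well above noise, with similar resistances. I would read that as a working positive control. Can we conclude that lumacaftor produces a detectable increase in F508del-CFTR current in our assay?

The first thing I'd ask is whether that current really belongs to CFTR. FRT cells have little cAMP-activated chloride conductance of their own, and you're counting only what CFTRinh-172 blocks after forskolin and potentiator. A chloride gradient also drives current between the cells, but a steady leak drops out of that subtraction, and the similar resistances argue against one group simply having damaged monolayers.

Then there's the saline. It has no bicarbonate, but CFTR conducts chloride without it, and HEPES holds the pH. Replacing apical NaCl supplies a basolateral-to-apical driving force, so you aren't relying on the cells to accumulate chloride. Gluconate does bind some calcium and create a junction potential. However, you're activating the channel through cAMP, and the offset is common to both groups, so neither would produce a threefold difference.

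Could something other than lumacaftor be rescuing the protein? Low temperature can, but both groups spend the 48 hours at 37 °C, and the vehicle covers any DMSO effect. Some potentiators destabilise corrected F508del during prolonged exposure, but yours goes on at recording, to both groups, and that problem would shrink the difference anyway. A lucky batch of inserts won't explain it either, with a response well above noise across four passages.

That leaves the question of whether the extra current comes from more channels at the surface or more activity per channel. These recordings can't separate the two, but your claim is only that the current increases detectably, which holds either way and is just what a positive control needs to show.

So yes, with that result you can conclude that lumacaftor produces a detectable increase in F508del-CFTR current in your assay. I'd go ahead as planned.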